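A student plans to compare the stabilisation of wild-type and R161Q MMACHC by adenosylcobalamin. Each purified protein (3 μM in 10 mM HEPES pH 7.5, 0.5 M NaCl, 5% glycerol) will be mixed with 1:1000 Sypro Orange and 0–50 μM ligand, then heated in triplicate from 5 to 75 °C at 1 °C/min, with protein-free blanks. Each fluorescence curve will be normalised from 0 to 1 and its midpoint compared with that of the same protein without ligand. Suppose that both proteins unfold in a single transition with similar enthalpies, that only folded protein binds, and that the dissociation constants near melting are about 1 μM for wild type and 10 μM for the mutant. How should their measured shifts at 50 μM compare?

When only folded protein binds, the melting shift is approximately (RT²/ΔH) × ln(1 + [L]/Kd), where [L] is free ligand. At the midpoint, the protein removes at most 1.5 μM ligand, leaving about 49 μM. The logarithmic terms are therefore about 3.9 for wild type and 1.8 for the mutant. Although both folded proteins are mostly occupied, their shifts need not converge, because stabilisation keeps growing beyond saturation.

Adenosylcobalamin absorbs where Sypro Orange is excited and, to some extent, where it emits. At 50 μM, absorbance over a few millimetres is roughly 0.1–0.2, enough to dim the signal noticeably. However, nearly constant attenuation disappears on normalisation and leaves the midpoint unchanged. It would matter only if it buried the transition or changed sharply across it, and neither is likely with ligand in large excess.

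Light can also convert adenosylcobalamin to hydroxocobalamin. Losing a fifth of the ligand would lower each shift by only roughly half a degree, so erasing the difference would take extensive photolysis. That is unlikely with dim-light handling and brief instrument readings.

The wild type should therefore shift about twice as far as R161Q, with a predicted ratio near 2.2. For an illustrative unfolding enthalpy of 400 kJ/mol and melting near 315 K, the shifts would be roughly 8 °C and 4 °C. The absolute values depend on the actual enthalpy, but the planned comparison should show clear stabilisation of both proteins, with the smaller effect on the mutant.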